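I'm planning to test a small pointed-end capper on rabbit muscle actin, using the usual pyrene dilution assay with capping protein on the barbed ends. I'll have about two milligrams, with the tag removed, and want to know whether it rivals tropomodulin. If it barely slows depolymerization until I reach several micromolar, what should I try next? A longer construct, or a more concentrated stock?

Best answer: Both options assume that a test of disassembly has told you how well the protein opposes assembly too. Wherever traffic runs both ways, something can hinder entry efficiently while doing little about exit, and watching only the exit will make it look feeble.

In your cuvette, subunits are essentially only leaving. You could end up recloning a protein that is already excellent at stopping them from joining. In one family of small cappers, growth is inhibited at tens of nanomolar although slowing loss takes micromolar amounts, a gap of roughly 100- to 250-fold. That is unexplained and gives you no conversion factor, since yours might be weak at both.

Keep the construct and try elongation next, with much less protein. Preincubate it with 0.8 µM F-actin seeds carrying 8 nM capping protein, add 2 µM monomer (8% pyrene), and divide each initial slope by that of a control without your protein. Work up from low nanomolar, because a series centered on the depolymerization midpoint could be saturated throughout. Run tropomodulin the same way, and rank the two separately for growth and for loss.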